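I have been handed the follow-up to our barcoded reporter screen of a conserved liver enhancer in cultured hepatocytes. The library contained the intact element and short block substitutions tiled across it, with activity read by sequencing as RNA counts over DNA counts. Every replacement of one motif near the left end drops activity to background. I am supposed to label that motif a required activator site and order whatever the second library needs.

All our variants leave the damaged region attached to the enhancer. A disrupted protein complex there might disable an otherwise capable remainder, and every replacement could share that fault. Their agreement only argues against accidentally created sites.

So I chiefly need two nested truncations removing the motif and its neighborhood. Deleting just the motif could repeat the damage. Since I am ordering anyway, I will add inversions of about 50–80 bp around it, with and without a substitution, using two sets of breakpoints. Wild type and two full-motif, spacing-preserving substitutions go in the same pool.

If truncation also lowers activity, activating input is supported, although neighbors went too. If activity survives, I cannot write "required." Rescue by inversion would then favor local disruption, provided the unmutated inversion works.

I cannot dismiss an activator yet either, especially without rescue, because truncation might also remove its opposing repressor. I will mutate neighboring sites alone and with my substitution, looking for raised or restored activity.

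The inversion evidence comes from one enhancer, so our own cells must decide.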